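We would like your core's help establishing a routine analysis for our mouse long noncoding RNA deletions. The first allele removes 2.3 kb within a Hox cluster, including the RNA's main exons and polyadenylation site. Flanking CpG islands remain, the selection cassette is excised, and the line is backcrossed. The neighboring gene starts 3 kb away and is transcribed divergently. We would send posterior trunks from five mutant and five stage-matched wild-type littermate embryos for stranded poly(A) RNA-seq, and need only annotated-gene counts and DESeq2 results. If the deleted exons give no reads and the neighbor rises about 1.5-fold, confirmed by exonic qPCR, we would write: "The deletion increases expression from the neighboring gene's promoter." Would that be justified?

Let's start with whether the rise would be real. Hox expression is sensitive to stage and background, but you have stage-matched littermates and a backcrossed line, and the cassette's promoter is gone. With consistent dissections, five per group and qPCR could reasonably support a 1.5-fold change. You might have removed a DNA regulatory element along with the RNA, but your sentence says "the deletion," which covers either.

The word "promoter" asks for more, though. Gene counts and exonic qPCR measure RNA containing the neighbor's exons, wherever that RNA began. Could this allele send other transcripts through them?

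The obvious candidate is the truncated noncoding RNA, which has lost its polyadenylation site and may run on. But the genes are divergent, so that polymerase travels away from the neighbor, and stranded counting would exclude its reads anyway.

What about the other strand? The flanking CpG islands remain, and such islands often initiate transcription in both directions. A transcript starting at the far island and heading toward the neighbor might normally end within the 2.3 kb you removed. In the mutant, it could continue across the remaining few kilobases, run through or splice into the neighbor's exons, and use that gene's polyadenylation site. It would be polyadenylated and on the correct strand, so it would be counted. We don't know that this happens, but an amount equal to half the normal message would explain your whole effect with the promoter unchanged. Exonic qPCR would agree because it detects the same molecules, and the empty deleted exons wouldn't help.

The libraries should hold evidence on this, although the count table discards it. Incoming transcription would be expected to leave mutant-enriched coverage upstream on the neighbor's strand, or junctions joining upstream sequence to its exons. Increased output from the usual start should raise the first exon along with the rest, without that connection.

So the sentence wouldn't be justified from counts alone. Send the samples as planned, but let's make stranded coverage and splice junctions across the locus part of the routine. Write "the deletion increases RNA containing the neighbor's exons," and name the promoter only if a quantitative, cap-dependent 5′-end assay places the extra RNA at its normal start.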